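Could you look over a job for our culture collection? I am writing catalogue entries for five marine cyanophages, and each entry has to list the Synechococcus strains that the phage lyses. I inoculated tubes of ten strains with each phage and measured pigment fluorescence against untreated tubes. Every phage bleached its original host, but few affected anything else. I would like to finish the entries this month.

Before listing narrow ranges, repeat all fifty pairs in tubes and on soft agarose lawns together, using identical starters, lysates and incubation conditions. Algal viruses can clear lawns of strains that survive in liquid, and occasionally do the opposite. That evidence comes from Ostreococcus, so your paired tests will show whether it applies here.

Spot lysate in duplicate, score clearing, and compare with the fluorescence curves. Where they conflict, dilute the lysate and look for individual plaques to confirm propagation. Give each entry separate lists for lysis in liquid and lysis on plates.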